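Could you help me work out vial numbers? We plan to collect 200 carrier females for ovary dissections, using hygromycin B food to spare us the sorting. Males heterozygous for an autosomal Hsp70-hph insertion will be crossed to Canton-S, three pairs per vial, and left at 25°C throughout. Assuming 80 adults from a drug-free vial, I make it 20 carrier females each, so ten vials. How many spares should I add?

Before adding spares, look at what your estimate assumes: every carrier will be protected by a gene whose promoter you never switch on. An inducible promoter at rest gives only a trickle of product. Whether that is enough depends on how much the job demands, and probably on how active the surrounding chromosome lets the gene be.

Your trickle has to keep larvae alive on hygromycin. Resting Hsp70 expression can support selection with G418, puromycin or blasticidin, yet fail for hph at the very same site. Ten vials could therefore leave you far short, and weakening the drug would risk letting non-carriers into your dissections.

Plan on heat shock. Starting 24 hours after setup, stand the vials three-quarters deep in a 37°C bath for 30 minutes. Repeat on days 3, 5 and 7, then remove the parents. The evidence for hph comes from one insertion, so first run your cross and plain Canton-S over a dose series, including vehicle, with and without heat, at four vials per condition. Take the lowest dose that kills all non-carriers while sparing carriers.

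Then multiply the heat-shocked vehicle yield by one quarter and by the fraction of carriers surviving the drug. Divide 200 by that figure, and add your spares for infertile crosses to the result.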